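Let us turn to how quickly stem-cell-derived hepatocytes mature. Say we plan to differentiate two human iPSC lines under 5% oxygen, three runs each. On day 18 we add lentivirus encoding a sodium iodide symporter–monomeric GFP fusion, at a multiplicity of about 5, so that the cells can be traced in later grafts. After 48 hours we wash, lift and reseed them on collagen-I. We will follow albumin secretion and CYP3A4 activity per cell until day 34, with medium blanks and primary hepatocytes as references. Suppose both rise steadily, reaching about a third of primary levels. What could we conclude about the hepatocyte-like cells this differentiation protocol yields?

We are measuring labelled cells and want to speak about the protocol, so let's ask whether labelling could have produced this trajectory. Lentivirus can cause brief stress, and an overexpressed membrane protein can burden the secretory pathway. To overturn our reading, these would have to create a sustained rise in two different liver functions, or suppress them so strongly that unlabelled cells would be about three times as active.

Neither looks likely. By day 18 the cells are already committed to the hepatic lineage. A multiplicity of 5 should give at most a few integrations in a typical cell, scattered across different sites, so no single insertion shapes the population. The symporter has no known role in directing liver fate, has little substrate to transport in ordinary medium, and carries a monomeric tag that limits aggregation. Two weeks of steady improvement also fits poorly with serious continuing toxicity. An untransduced well would measure any modest penalty, but we don't need it to see the trend.

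We should also consider the yardstick. Primary hepatocytes vary between donors and lose CYP3A4 activity in culture, so our fraction depends on which cells we use and how fresh they are. That could shift the number, but it cannot create the rise, and a deteriorated reference would only mean that the true gap is wider.

We can conclude that, in these two lines, the protocol with collagen-I reseeding yields hepatocyte-like cells that mature progressively but remain only partly mature at day 34, reaching about a third of our reference in albumin secretion and CYP3A4 activity. That probably describes unlabelled cells too, although other liver functions and performance after grafting remain to be measured.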